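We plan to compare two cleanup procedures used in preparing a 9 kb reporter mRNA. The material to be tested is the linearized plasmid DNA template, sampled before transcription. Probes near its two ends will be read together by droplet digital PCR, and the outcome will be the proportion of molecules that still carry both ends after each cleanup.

**Choice of workflow.** End-to-end droplet assays can understate integrity when the analyte is RNA. Copying it in a tube can separate its regions, and one-step reactions can leave regions undetected. Those losses vary from lab to lab, so RNA assays need checking against a transcript of known integrity. Our analyte is DNA, which encounters neither reverse transcription nor a one-step mix. Standard direct partitioning is appropriate.

**Measurement.** Templates will be pipetted gently, diluted to below 20% positive droplets and partitioned in a multiplex DNA supermix, with no further restriction digestion. Each plate will include replicate wells and no-template controls.

**Calculation.** Let a and b be the fractions of droplets negative for each end, and z the fraction negative for both. Linked molecules per droplet equal ln[z/(ab)], which allows for unlinked ends meeting by chance. We will divide this by the average of −ln(a) and −ln(b), report that ratio as template integrity, and adopt the cleanup that preserves more linked DNA across independent preparations.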